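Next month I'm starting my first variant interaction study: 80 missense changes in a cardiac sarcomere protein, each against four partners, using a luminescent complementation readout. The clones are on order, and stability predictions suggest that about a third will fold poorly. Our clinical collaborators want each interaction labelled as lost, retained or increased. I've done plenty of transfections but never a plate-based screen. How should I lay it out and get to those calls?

Compare each variant with wild type at the same protein abundance, because otherwise unstable variants will look like binding losses. For each partner, titrate wild-type DNA over six twofold steps, keeping partner and total DNA constant, and plot luminescence against measured protein. Check now that your clones carry an epitope tag for an in-cell western or ELISA.

Use HEK293T cells in white 96-well plates, starting around 15,000 cells and 100 ng total DNA per well, including 5 to 25 ng of each fusion plasmid. Read at 24 hours. Pilot wild type first to choose tag orientations and a dose below saturation.

Give each plate one partner, 20 randomly placed variants in triplicate, the titration in duplicate, blanks, a nonbinding control, and known benign and disruptive variants. That makes 16 plates per run. Use master mixes and run three independent transfections.

Calculate observed over expected signal, with confidence intervals across runs. Reasonable starting calls are lost if the whole interval is below 0.5, increased if above 2, and retained if between them. Refine those limits using the benign controls.

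Agree two extra labels with your clinicians: indeterminate, and too poorly expressed to assess. Loss against all four partners suggests misfolding, while selective loss suggests an interface. Confirm key calls by co-immunoprecipitation, and explain that retained binding doesn't mean benign.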